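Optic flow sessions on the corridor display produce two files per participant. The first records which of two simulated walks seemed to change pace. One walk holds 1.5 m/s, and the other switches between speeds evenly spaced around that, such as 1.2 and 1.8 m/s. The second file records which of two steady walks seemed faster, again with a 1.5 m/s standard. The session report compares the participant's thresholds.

1. Score pace changes as (final speed − 1.5)/1.5. Participants can answer from the two walks' final speeds alone, so 1.2 to 1.8 counts as 0.20. Taking the whole jump doubles this to 0.40, and dividing by 1.2 makes it 0.50, with no change in sensitivity.
2. Score steady walks as (test speed − 1.5)/1.5, which gives both files one scale.
3. Read both fitted curves at 75% correct, so that difficulty matches.
4. List whole-jump thresholds under their own heading, because a gap seen only there does not demonstrate worse perception.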